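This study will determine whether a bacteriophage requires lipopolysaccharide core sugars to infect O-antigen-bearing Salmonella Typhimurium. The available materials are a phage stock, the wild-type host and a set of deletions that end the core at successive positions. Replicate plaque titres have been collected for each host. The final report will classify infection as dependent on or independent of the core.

The primary comparison will be wild type against ΔwaaB, which loses a branch galactose but retains O-antigen, as silver staining must confirm. Truncations remove O-antigen and may expose a protein receptor, so their sensitivity will not count as evidence of core independence.

We will report plating efficiency against wild type for smooth mutants and against ΔwaaL for truncations. Adsorption, calculated as 1 − (supernatant titre / cell-free control titre), will be measured even on strains that plaque.

Resistance in ΔwaaB, reversed by complementation, will establish dependence. Sensitivity will show only that this galactose is dispensable.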